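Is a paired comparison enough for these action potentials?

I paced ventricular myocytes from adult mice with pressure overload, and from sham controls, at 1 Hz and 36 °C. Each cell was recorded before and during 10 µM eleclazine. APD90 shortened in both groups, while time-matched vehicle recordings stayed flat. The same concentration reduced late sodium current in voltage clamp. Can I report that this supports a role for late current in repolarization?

Most people would first compare each cell with its own baseline and read shortening as the loss of an inward current. That is the right approach here.

The reading becomes unreliable when a blocker's other actions outweigh its effect on late current. In mouse ventricular cells, this is a concern with 30 µM ranolazine, which can lengthen APD90 even as it inhibits the current. You used eleclazine, the more selective blocker, and your current and voltage recordings agree. Your vehicle recordings also address drift.

Go ahead and calculate 100 × (drug APD90 − baseline APD90)/baseline APD90 for every cell. Compare the changes with vehicle, accounting for cells that came from the same mouse, and report each group's estimate with its confidence interval. Shortening in the shams is expected, because the small late current of healthy cells appears to influence repolarization too.

You can write that eleclazine inhibited late sodium current and shortened APD90, supporting a contribution of that current under your recording conditions.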